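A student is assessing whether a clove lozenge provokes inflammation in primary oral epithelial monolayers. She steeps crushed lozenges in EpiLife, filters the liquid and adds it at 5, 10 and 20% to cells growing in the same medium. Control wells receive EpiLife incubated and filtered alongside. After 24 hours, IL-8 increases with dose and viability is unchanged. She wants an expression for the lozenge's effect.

Divide IL-8 at each dose by IL-8 in the medium control. To see why, write the reading as M × V × P, where M is baseline secretion, V is the vehicle's fold effect and P is the product's. Dividing by M leaves V × P.

With artificial saliva, even a protein-free recipe, V can exceed ten in fully viable monolayers, so saliva blanks must be titrated first. These lozenges were steeped in the cells' own medium, which makes V equal to one. The ordinary ratio therefore gives P, and she can report it as planned.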